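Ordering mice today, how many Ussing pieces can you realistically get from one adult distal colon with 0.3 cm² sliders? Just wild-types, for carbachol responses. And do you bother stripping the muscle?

Plan on two or three good pieces per mouse, with four possible from a long colon and a tidy dissection. For ordering, assume two and count each mouse as one n. Rotate treatments between segments, since responses vary along the colon.

I wouldn't strip for routine carbachol responses, as mouse colon is thin enough to work intact and tears easily. Stripping is worthwhile if contractions disturb the trace or you need better serosal drug access for a dose-response.

Keep the tissue in cold, gassed Krebs, mount promptly, and equilibrate for 20 to 30 minutes before adding 100 µM carbachol serosally. If baselines wander, 10 µM indomethacin and 1 µM serosal tetrodotoxin help, though indomethacin can shrink the carbachol response by lowering cAMP.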